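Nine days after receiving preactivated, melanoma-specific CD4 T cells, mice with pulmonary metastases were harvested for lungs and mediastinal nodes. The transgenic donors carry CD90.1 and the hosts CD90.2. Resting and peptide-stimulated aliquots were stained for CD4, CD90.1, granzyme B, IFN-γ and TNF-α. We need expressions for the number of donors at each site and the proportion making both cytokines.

Define donors as live CD90.1+ singlets before looking at CD4, using tumour-bearing mice without transfer to place the boundary. The reason follows from how the sample forms.

Every donor descendant inherits CD90.1, but by this time many may lack CD4. Call their fraction f, measured in resting aliquots because restimulation can reduce CD4 staining. Of N donors, a CD4 gate retains C = (1 − f)N, so

N = C/(1 − f).

Let p and q be the double-producer frequencies in CD4-positive and CD4-negative donors. These subsets contribute (1 − f)Np and fNq producers. Adding and dividing by N gives

P = (1 − f)p + fq.

A CD4 gate reports p, an error of f(p − q). Negative cells tend to co-produce less, so polyfunctionality is overstated. For granzyme B, q tends to exceed p, and the error reverses. Replication cannot remove either bias.

Calculate these quantities separately for each site, since f can be higher in lung than in node. The biological evidence comes from one transgenic specificity, so use your own f, p and q.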